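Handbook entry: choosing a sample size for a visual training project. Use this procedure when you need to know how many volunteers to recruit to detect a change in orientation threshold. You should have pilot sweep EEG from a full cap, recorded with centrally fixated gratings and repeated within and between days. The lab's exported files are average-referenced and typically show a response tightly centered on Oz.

1. Repair bad channels and verify the compact peak. The next step depends on both.

2. Subtract the average of Oz, O1, O2, POz and Iz from all channels. The exported reference retains shared posterior noise, which can inflate threshold scatter and therefore recruitment. This Laplacian-like subtraction can remove proportionally more noise than response.

3. Average trials per step, then express the response's Fourier amplitude as a z-score against neighboring bins, because detection depends on signal relative to noise.

4. Take the single channel with the best mean z in the easier half of the sweep. The five reference waveforms cancel if combined.

5. Scanning toward smaller angles, record the last nonsignificant step with at least three of its four predecessors above 2.33. This tolerates isolated misses.

6. Repeat with the exported reference and compare ICC(3,1), since a within-day benefit may not survive across days.

7. Using the more reliable pipeline, find s, the standard deviation of between-day differences. Detecting a paired change d with 80% power at two-sided 5% significance takes roughly 8(s/d)² + 2 volunteers.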